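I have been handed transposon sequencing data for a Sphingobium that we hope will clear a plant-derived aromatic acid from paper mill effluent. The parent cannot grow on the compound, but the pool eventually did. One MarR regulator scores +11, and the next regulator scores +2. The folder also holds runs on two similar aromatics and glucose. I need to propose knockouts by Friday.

A quick proposal would name only MarR and might deliver a strain that barely grows. Outgrowing a stalled pool is easy, and another repressor could still be limiting the pathway. I will look among the modestly enriched regulators for one that scores strongly on the similar aromatics, stays flat on glucose, and adjoins complementary catabolic genes. Then I will request both singles and the double together, since that partner might show nothing alone. Such pairing has little evidence behind it, so I will compare growth and keep a single if it does equally well.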